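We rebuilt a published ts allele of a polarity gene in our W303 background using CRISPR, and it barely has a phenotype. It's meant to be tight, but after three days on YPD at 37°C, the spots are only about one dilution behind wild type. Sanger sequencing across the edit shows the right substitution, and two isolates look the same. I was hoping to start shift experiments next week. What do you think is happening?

My best bet is strain background, assuming the allele was characterized outside W303. Two matching isolates make a chance suppressor unlikely.

1. W303 may tolerate the defect. It differs from S288C at loci affecting polarity, including SSD1 and BUD4, and ts thresholds often move between backgrounds. Try 38°C with a wild-type control, or rebuild in the published background.
2. The original allele may contain more than the reported substitution, such as a second mutation, a tag or altered expression. Check its construction, sequence the whole original gene, and add whatever is missing.
3. Your conditions may be too mild. Put a thermometer in water beside the plates, prewarm them, and match the published temperature and medium, since osmotic support rescues many polarity mutants. If the substitution is in a lipid-binding domain, add a 35°C plate. Such alleles can fail there yet grow at 37°C, possibly because heat raises PI(4,5)P2.

Request the original strain now and spot it beside yours. If both grow, suspect conditions. If only yours grows, suspect background or an incomplete allele, which sequencing should separate.

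This week, shift log-phase cultures from 25°C into 37°C and 38°C water baths and score morphology and actin or a polarity marker at 0, 30, 60 and 120 minutes. Cells can have a strong acute defect and then adapt, which spots would miss. Wild type also depolarizes transiently after heat shock, so compare every time point. If the difference is clear in most cells, go ahead next week. Otherwise, use the original strain.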